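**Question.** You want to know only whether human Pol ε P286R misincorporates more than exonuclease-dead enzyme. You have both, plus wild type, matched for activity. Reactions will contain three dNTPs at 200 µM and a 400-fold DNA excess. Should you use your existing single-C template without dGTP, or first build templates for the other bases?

**Model answer.** A test built on one error can hide a correction system if that error goes uncorrected. Indeed, wild-type Pol ε can bypass C, mostly by inserting A, as readily as exonuclease-dead enzyme, so detecting simple proofreading loss calls for A, G or T. Laboratories disagree about this, and the wild-type lane lets you check it in passing.

Either outcome leaves this question untouched. The benchmark is an enzyme that already lacks proofreading, and a strong mutator such as P286R can still exceed it at C.

Use the existing template. Sample each minute for four minutes, confirm that percent bypass is steady, and compare the averages for P286R and exonuclease-dead enzyme.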